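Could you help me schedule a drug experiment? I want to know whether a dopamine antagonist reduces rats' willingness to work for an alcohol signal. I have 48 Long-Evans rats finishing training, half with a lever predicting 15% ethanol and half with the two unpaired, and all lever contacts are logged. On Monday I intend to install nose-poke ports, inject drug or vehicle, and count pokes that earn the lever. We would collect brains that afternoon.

Postpone the brain collection. Your drug comparison needs conditioned reinforcement in vehicle rats, and Monday may show none to reduce. An ethanol cue may support a preference only in certain later sessions, and only among sign-trackers.

1. Identify sign-trackers from the logged lever contacts and balance them across treatments.
2. Schedule about four daily tests without ethanol, giving the assigned injection before each. One port earns the lever and the other does nothing.
3. For each treatment and session, compute paired (active − inactive) minus unpaired (active − inactive).
4. Model treatment, training group, port and session together. Prespecify corrected comparisons, including sign-trackers versus other paired rats.
5. Interpret the antagonist against the full vehicle time course. If vehicle rats never show the effect, you cannot conclude that the drug is ineffective.

A short habituation will not reliably rescue the one-day design, and the idea that port exploration causes the delay remains unproven. Pilot the timing in untreated rats if possible, because the delay comes from a single laboratory, while others commonly detect food-cue reinforcement in one session without describing habituation.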